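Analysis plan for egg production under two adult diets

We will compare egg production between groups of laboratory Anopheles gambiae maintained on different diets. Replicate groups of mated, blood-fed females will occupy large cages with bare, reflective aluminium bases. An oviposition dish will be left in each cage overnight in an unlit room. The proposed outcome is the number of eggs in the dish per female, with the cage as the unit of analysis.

The outcome will be validated before diets are compared. Under these conditions females often lay on the cage floor, so dish counts can underestimate production.

We will clean the floors and examine them after each of two preliminary dark collections. If floor eggs are rare, collection will proceed as proposed.

Otherwise we will pilot a dim lamp trained on the dish throughout the night, which presumably focuses laying on that spot. Brightness will tentatively be set just high enough to distinguish the dish. Collection under such a lamp is practicable, although this plan assumes no particular benefit from it.

Lit and unlit nights will alternate, with dish position fixed and floors cleaned before each. For every cage and night we will count eggs in both locations and express dish eggs as a percentage of the combined total. Low dish counts will not be ascribed to diet without a floor inspection. If the percentage is higher on lit nights, all cages on both diets will have the lamp for every collection.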